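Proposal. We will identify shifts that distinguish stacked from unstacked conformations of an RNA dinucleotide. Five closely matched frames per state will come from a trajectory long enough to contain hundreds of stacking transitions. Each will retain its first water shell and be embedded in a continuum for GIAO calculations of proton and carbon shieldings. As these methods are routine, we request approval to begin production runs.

Review. Many reviewers would question the conformational sampling, but hundreds of transitions are ample for locating these two states. My concern is that a rapidly changing background is represented by just five instants. Each brings its own random contribution to the result. Unlike a uniform bias, these contributions survive when one group is compared with another, and they can bury a modest difference.

The background in this case is the water around the bases and riboses. I would expect any damage to appear as too few diagnostic nuclei, inviting the conclusion that most sites ignore stacking. Disordered peptides can lose most of their calculated discrimination this way, although findings vary among groups, and the extension to RNA is only my suspicion.

I recommend a pilot before production. Calculate the ten frames as proposed, and again in continuum alone (ε = 78.4). For each nucleus, tabulate the difference between means and the pooled standard deviation, requiring a ratio above 3.29. Do not preselect by atom type, which is unhelpful in peptides. Add a structure-based RNA shift predictor, since its inexpensive protein counterparts can equal or outperform DFT at this task. If the shells mainly inflate the standard deviations, omit them from production, even at the cost of poorer absolute shifts for protons that bond to water.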